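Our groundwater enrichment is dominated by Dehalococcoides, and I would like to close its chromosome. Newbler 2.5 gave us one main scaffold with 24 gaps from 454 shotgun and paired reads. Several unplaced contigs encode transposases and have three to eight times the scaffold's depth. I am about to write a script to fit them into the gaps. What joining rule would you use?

Accept a correctly oriented local overlap that leads into the gap even when the repeat contig's tip does not match. Start above 95% identity, measured only within the alignment. Collapsed repeats often end in one locus's flanking DNA, so an end-to-end rule rejects their true placements elsewhere.

Have the script remove that tip, preserve the unique flank, and write the overlap once. Plain concatenation would duplicate shared bases and retain misplaced ones. No maximum tip length is established, so review the alignments. A tip that matches another gap's flank supports the join.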